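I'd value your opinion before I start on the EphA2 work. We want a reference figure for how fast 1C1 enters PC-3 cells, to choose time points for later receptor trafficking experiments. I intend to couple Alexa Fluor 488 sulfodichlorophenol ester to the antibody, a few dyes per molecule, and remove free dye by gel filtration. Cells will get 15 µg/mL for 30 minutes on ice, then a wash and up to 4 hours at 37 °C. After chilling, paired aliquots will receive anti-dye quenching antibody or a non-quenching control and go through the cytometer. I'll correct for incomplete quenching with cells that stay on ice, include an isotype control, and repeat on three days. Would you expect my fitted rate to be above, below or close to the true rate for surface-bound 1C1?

The fitted rate depends on the fluorescence following the antibody faithfully, so the label is worth tracing from coupling to cytometer.

At coupling, the dye attaches to lysines and adds negative charge. Heavy labelling could impair binding, promote aggregation or change uptake, and brighter molecules count for more in the signal. A few small, hydrophilic dyes on a 150 kDa antibody are unlikely to do much, however. Gel filtration removes free dye, while any inactive antibody leaves in the wash. At 15 µg/mL, about 100 nM, a modest loss of affinity should hardly change loading. To shift the rate appreciably, the dye would have to alter how bound antibody clusters EphA2, which is unlikely at this level.

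On warming, bound antibody can enter or dissociate. Bivalent binding should make dissociation slow relative to the uptake of this agonist antibody, which is expected over tens of minutes. Washing leaves little in solution for fluid-phase uptake. Once inside, Alexa Fluor 488 stays bright at endosomal and lysosomal pH, and its charged degradation products are largely retained. Some recycling or loss may occur by four hours, but that mainly affects the plateau, after the early rise has set the rate. The unquenched aliquots will reveal any substantial change in total signal.

At readout, chilling stops traffic and the quenching antibody reaches only surface dye. Residual surface fluorescence would otherwise be counted as internal, but the cells kept on ice measure precisely that fraction and allow its subtraction.

The fitted rate should therefore be close to the true rate for surface-bound 1C1, and suitable for choosing later time points. Sampling at about 0, 5, 10, 20, 30 and 60 minutes, plus the later points, with prompt warming and a freely fitted plateau, should define it well.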